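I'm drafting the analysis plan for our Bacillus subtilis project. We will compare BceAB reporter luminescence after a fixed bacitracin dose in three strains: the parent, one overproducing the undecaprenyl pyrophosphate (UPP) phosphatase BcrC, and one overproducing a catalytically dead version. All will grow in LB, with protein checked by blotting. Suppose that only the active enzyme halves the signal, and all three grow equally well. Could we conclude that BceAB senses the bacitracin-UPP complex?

Think about what the dead enzyme controls for. It separates catalysis from the burden of making protein, but catalysis within a connected pathway can have consequences well beyond one substrate. Those would vanish in the dead mutant too. You could therefore conclude that BcrC activity lowers the signal, but assigning that to recognition of UPP might turn a general disturbance into a sensing mechanism.

Overproduced BcrC can cut output by half or more, even for drugs that bind other targets, without harming growth. The reason is unknown and findings vary among labs, so test for it yourself.

If target abundance drives sensing, changing it should change the dose needed. Collect full subinhibitory curves, compare raw plateaus, then normalise each and fit the half-maximal dose (EC50). Do likewise with mersacidin, which binds lipid II, and with nisin on a PsdAB reporter. Overlapping normalised curves with similarly dimmed controls indicate a general effect, leaving UPP's role open. For a cleaner test, delete bcrC to accumulate UPP, and look for a lower EC50 with bacitracin alone.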